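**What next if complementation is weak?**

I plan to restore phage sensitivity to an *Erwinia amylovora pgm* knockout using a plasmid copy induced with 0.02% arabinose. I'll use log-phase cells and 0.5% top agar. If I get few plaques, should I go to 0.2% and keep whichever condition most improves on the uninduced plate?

**Best answer**

You would be increasing an additive while comparing it only with its absence, so its side effects would count as success. Cytometrists meet this when mast cells bind antibodies nonspecifically: an antibody-free control makes the sticking look like real staining.

Your optimization could likewise select for the sugar's effect and conceal a broken construct. At 0.2%, arabinose alone makes this mutant susceptible to some phages, even though no bypass is evident and exopolysaccharide assays show no recovery.

Try the higher dose, but titer each phage on the empty-vector mutant and wild type at zero, 0.02% and 0.2% too. Accept a dose only if the complemented strain is clearly more sensitive than the empty-vector mutant there. If they rise together, use the native promoter.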